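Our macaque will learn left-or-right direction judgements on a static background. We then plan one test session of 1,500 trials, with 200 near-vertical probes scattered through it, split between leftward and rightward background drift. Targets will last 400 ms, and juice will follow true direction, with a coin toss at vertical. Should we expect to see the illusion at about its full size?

A side preference is the usual worry, but it cancels when you compare opposite drifts. The subtler issue is that you're rewarding accuracy while measuring a departure from it. Given enough practice, a learner adjusts its answers to avoid one-sided losses. Over thousands of trials, monkeys come to answer against a background's pull, even with coin tosses at vertical, and long studies therefore need reward boundaries that track the estimated perceptual shift.

That adjustment builds over many sessions with each background. Your animal will meet each drift only a hundred times, on one day, with no earlier chance to learn a rule for it.

So yes, expect shifts in opposite directions at close to their untrained size, within sampling error. Keep your reward rule, fit a curve for each drift, and report half the separation between their midpoints, with its confidence interval.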